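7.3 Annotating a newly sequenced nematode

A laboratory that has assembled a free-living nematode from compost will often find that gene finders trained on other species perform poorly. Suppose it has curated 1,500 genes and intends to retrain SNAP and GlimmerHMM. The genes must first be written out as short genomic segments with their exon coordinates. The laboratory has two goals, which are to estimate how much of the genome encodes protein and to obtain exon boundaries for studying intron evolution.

The margin left around each training gene deserves as much attention as the number of genes. Convention suggests 1,000 bases for all software, but programs react differently. SNAP may lose up to a tenth of the reference exons compared with 250-base margins. GlimmerHMM's exon accuracy changes little, and its nucleotide accuracy may improve with longer margins. These expectations rest on little evidence and should be checked in each genome.

Divide the curated genes into a test chromosome, a tuning set and a training set. Write out the training set with margins of 250, 500 and 1,000 bases, preserving every gene and offsetting its coordinates. Fit each program to each version and run it on the tuning genes' chromosomes.

Assess predictions only between curated start and stop codons. Sensitivity is the share of reference features recovered, and specificity is the share of predicted features that are correct. Count nucleotides when estimating coding content, and exactly bounded exons when studying introns, since neither measure substitutes for the other.

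Adopt the best margin for each program before adjusting finer parameters. Use the test chromosome once, after resampling the training genes has shown the preference to be stable.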